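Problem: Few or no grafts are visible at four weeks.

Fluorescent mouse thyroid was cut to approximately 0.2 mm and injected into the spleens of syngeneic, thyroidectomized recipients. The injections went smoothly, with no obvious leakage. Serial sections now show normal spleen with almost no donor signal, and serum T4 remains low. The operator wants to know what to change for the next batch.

The 0.2 mm width is the leading suspect. Such fragments tend to disappear, probably from cutting damage, whereas 0.5–0.7 mm pieces take. Central hypoxia is the lesser worry because blood supply returns in about two days. Repeat with 1.5 mg of 0.7 mm pieces through a 20G needle, letting them squeeze through its slightly smaller bore. If spleens bleed, use 0.5 mm and 23G. Evidence is limited and not every lab sees this benefit, so check a few recipients for colloid-filled follicles at four weeks.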